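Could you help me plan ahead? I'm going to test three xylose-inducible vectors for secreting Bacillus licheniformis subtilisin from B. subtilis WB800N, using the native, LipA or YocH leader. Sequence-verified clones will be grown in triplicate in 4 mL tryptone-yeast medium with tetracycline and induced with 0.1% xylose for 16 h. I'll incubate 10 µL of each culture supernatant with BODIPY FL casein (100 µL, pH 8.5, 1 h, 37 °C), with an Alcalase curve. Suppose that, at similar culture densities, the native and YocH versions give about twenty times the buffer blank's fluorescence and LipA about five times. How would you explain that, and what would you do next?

Let's start with what makes the signal. Cleaving the casein relieves BODIPY quenching, so we are measuring active protease outside the cells. Could the host or medium supply it? WB800N lacks eight extracellular proteases, and we dilute the medium about elevenfold, so background should be small. Being shared, it could hardly explain twenty versus five, although it could account for part of LipA's signal.

Could the top two match because we have exhausted the substrate? That is possible after an hour, and the Alcalase curve will tell us. Saturation would hide a difference between native and YocH, but both would still beat LipA.

So we would conclude that native and YocH deliver more active subtilisin, most likely because LipA is a poorer partner for this protein in expression, export or signal cleavage. Such differences between leaders are common. After blank subtraction, the signal gap is roughly fivefold.

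Next we would assay dilutions within the linear range, alongside empty-vector supernatant and a PMSF control, and express activity as Alcalase equivalents per culture density. A gel of PMSF-treated supernatants should show more mature enzyme near 27 kDa for native and YocH. We would then take those two into flask time courses and a xylose titration.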